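Pulsed-field gels are used to count a bacterium's large plasmids. Circular ones enter the gel after being cut open, and may then run level with a linear plasmid of similar size. You see one band where there are two molecules, however often you repeat the run.

Size-exclusion columns are used to count a protein's subunits. Yet travel through the column depends on shape and dissociation as well as mass, so an assembly of six can pass for the expected four. Each method gives a reproducible position that fits more than one identity.

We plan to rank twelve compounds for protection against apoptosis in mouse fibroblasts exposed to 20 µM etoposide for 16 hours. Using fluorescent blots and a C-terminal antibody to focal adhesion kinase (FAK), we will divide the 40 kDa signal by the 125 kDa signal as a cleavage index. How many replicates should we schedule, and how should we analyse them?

Before calculating power, see that the numerator is identified by where it runs. Replication reduces scatter, but a mistaken identity returns in every replicate. Our band may hide another occupant, as the plasmid band does, or be misnamed altogether, like the six-subunit assembly.

Here it is essentially all FRNK, or FAK-related non-kinase, which DNA damage induces from a promoter within the FAK gene. FAK falls independently, so the ratio mimics cleavage even while caspases are at work. A transcription inhibitor could top our ranking, and an excellent caspase inhibitor could look useless.

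Schedule a pilot first. Give etoposide to cells lacking full-length FAK through an upstream disruption that spares FRNK, and to normal cells with a verified QVD-OPh caspase block. Expect the band in both. If it is there, drop the index and any thought of mapping its cut. Analyse the two bands separately, rank the compounds by a direct apoptosis assay, and choose the replicate number from that assay's variance.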